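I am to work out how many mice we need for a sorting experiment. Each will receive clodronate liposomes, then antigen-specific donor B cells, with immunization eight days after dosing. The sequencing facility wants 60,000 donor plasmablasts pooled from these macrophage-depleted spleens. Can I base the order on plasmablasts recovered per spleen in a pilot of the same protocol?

A raw total after a supposedly selective treatment makes me pause, because side effects get booked to the named target. The kidney inhibitor LC-1 inflates one phosphate transporter's apparent share by blocking two relatives as well. Clodronate, for its part, can shrink the entire B cell pool, so low counts can pass for failed priming. Labs differ on this, and anyone making a priming claim should check total B cells and normalize if they fall.

But that error needs an attribution, and I am making none. I only need cells in a tube. Whatever lowers the yield will already be included in the pilot, so absolute numbers are right. I'll divide 60,000 by the mean sorted yield per spleen, round up, and add my usual allowance for variation between mice.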